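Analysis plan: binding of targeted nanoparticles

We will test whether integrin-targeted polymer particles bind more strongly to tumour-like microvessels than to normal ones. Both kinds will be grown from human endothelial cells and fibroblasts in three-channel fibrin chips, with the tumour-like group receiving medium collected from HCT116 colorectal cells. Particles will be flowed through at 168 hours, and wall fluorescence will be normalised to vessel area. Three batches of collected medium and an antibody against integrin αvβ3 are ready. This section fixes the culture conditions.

The natural first choice would be a 50:50 blend, or whichever blend maximises αvβ3 in a well plate. We will use neither rule. The integrin goes on rising at doses that leave networks too misshapen to carry particles reliably, and a plate cannot reveal that failure.

Instead, chips will receive one volume of conditioned medium per two volumes of fresh medium, beginning at 48 hours. Added VEGF and FGF will end at 24 hours in both groups, matching the timing under which this ratio works. Other supplements will stay at their usual final concentrations.

Two checks will come before the main experiment. First, since some laboratories obtain open unconditioned vessels while retaining these growth factors, we will grow both groups with and without withdrawal and compare shape and flow at one week. Second, since the ratio has only qualitative backing from one cell line, each batch will be tried at 20%, 25% and 33%, alongside cell-free medium blanks. A dose will qualify if vessels become wider and tortuous, the gel stays attached, and 70 kDa dextran crosses reliably.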